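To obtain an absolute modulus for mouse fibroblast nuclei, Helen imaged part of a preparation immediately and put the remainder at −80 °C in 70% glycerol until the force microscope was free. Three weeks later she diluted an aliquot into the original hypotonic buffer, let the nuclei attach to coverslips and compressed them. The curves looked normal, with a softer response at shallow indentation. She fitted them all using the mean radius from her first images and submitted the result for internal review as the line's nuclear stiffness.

Force curves like these arise from a nucleus's geometry as well as its material, and Helen's radius predates storage. Despite dilution, such nuclei may still lack around a quarter of their width and a third of their height while giving normal-looking curves. She should repeat the compressions, measuring each nucleus's width and height for its own fit, and report the modulus as that of stored nuclei, comparable only with similarly stored samples. How much mouse nuclei shrink is uncertain, so she should check one preparation before freezing and after thawing.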